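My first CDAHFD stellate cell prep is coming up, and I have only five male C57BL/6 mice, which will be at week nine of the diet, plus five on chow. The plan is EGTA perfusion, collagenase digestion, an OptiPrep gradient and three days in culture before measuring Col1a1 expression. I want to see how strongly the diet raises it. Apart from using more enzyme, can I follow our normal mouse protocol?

Add antibiotics, or you risk losing all five diet preps. Sterile technique that keeps chow isolations clean still consistently leaves bacteria in antibiotic-free CDAHFD isolations. Admittedly, that experience is from one facility, and gut origin versus entry during the prep remains an open question.

Once the plain EGTA has run through, everything, including the OptiPrep, should contain penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. Expect less contamination, but keep looking for it daily. Use the same additions for all ten mice so the comparison stays fair.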